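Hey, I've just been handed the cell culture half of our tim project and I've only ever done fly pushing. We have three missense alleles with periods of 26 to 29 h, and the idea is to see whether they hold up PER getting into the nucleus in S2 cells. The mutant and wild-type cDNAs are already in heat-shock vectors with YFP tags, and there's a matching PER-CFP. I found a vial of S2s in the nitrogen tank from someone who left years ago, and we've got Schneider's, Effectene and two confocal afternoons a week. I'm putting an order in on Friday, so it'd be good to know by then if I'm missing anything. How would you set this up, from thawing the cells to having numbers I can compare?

I'd get wild type working first, then compare the alleles in a fixed time course, which suits limited confocal time.

On Friday, order heat-inactivated FBS, pen/strep, DMSO, flasks, plates, cryovials, coverslips, concanavalin A, formaldehyde, DAPI mountant, a midiprep kit and a mycoplasma test. Add fresh S2s from the DGRC, since that vial is an unknown, and a constitutive expression plasmid for full-length Drosophila importin α1.

- Thaw into Schneider's with 10% FBS at 25°C, without CO2. Split about 1:4 every three or four days, as they dislike being sparse. Allow two or three weeks, freeze stocks, and sequence the plasmids meanwhile.
- Transfect about two million cells per well in six-well plates with Effectene and 0.2 µg of each plasmid. Include wild-type TIM and PER without TIM every time.
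- Pilot wild type with importin α1 or empty vector. TIM needs it to carry PER in, and some sublines seem short of it, which could mask allele differences. If it improves entry, compare alleles both with and without it, since excess might hide a subtle defect.
- Two days after transfection, heat-shock for 30 minutes at 37°C, then keep them dark at 25°C.
- Settle cells on concanavalin A coverslips and fix in 4% formaldehyde for 15 minutes, every two hours from two to twelve hours. With importin, add zero, one and three hours.
- Score 100 double-positive cells per sample blind, as nuclear, uniform or cytoplasmic, in three independent transfections of one subline. Compare the plateau and time to half-maximal nuclear PER, using transfections as your replicates.

Expect wild-type entry at roughly four to eight hours without added importin. If the delays look small, switch to hourly sampling or live imaging. Confirm any delay in pacemaker neurons. Check now that the confocal can excite CFP, ideally at 440 or 458 nm, and that DAPI doesn't bleed into that channel.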